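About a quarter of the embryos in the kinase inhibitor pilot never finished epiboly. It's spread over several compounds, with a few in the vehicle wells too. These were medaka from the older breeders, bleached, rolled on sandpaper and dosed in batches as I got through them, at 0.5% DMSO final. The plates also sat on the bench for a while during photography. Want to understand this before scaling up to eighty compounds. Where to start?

Start with egg quality and handling, since failures across several compounds and in vehicle suggest a shared cause. My first suspect is bleach plus sandpaper on fragile eggs from older breeders, which could also let more compound in. Try younger fish, keep only evenly cleaving eggs, roll gently and skip the bleach if you can.

Next is staggered dosing, because younger embryos are often more sensitive. Prepare everything first, randomise across wells and dose at one stage. I'd choose blastula, since medaka given the ALK4/5/7 inhibitor SB-505124 earlier can disintegrate. Your compounds may differ, so try a few at both cleavage and blastula stages. Bench time comes third: cooling slows epiboly, so check whether the stalled embryos were merely late, and photograph one plate at a time. DMSO at 0.5% is usually tolerated, though 0.1 to 0.2% gives more margin.

Before repeating, tabulate the failures by batch, plate and compound. Clustering by batch suggests handling or stage, and by plate suggests temperature. A rate well above vehicle that rises with dose is probably real, since kinase inhibitors can block epiboly.

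Then run one compound-free test with untouched, bleached, rolled, and bleached plus rolled eggs, about thirty each, from both old and young breeders, all in 0.5% DMSO and kept at 28 °C. Add an untouched group without DMSO. If only the older fish's eggs fail, replace the breeders. Scale up once at least 90% of vehicle embryos finish epiboly in two runs, and keep vehicle wells on every plate.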